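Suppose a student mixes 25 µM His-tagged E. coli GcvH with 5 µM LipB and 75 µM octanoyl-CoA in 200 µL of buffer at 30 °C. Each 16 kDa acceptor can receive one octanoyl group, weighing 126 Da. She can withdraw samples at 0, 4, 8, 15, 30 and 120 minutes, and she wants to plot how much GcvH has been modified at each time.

With one attachment site, every GcvH molecule is either apo or octanoylated. Adding an aliquot directly to SDS loading buffer, to 1× final, denatures LipB and fixes their proportions.

If migration depended only on mass, a gain of 126 / 16,000, or 0.8%, would move the product imperceptibly upward. However, that rule assumes uniform SDS binding, and small acidic proteins bind SDS poorly. Octanoyl-GcvH actually forms a separate, faster band on 12% SDS-PAGE, making that gel preferable to a 12% native gel. The direction cannot be derived from mass, and whether detergent binding, charge or shape causes it is unsettled.

She should therefore locate apo with a no-enzyme lane, check that pooled first and last samples give two bands, and measure the upper intensity U and lower intensity L. If both forms stain equally, U = k × [apo] and L = k × [product], where k reflects loading and staining. Taking a ratio within the lane cancels k, so [product] = 25 µM × L / (U + L).

Equal, linear staining is an assumption, which she should test with known mixtures and check by HPLC at selected times.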